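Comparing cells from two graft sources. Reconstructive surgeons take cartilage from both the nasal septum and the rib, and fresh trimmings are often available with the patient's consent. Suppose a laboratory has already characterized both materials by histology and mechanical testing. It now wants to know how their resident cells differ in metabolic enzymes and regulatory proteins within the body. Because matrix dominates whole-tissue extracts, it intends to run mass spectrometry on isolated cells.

Fix the fresh trimmings in 0.1% paraformaldehyde for 2 hours at 4°C before any enzyme touches them. Wash with PBS, then release the cells at 37°C using 0.1% pronase for 1 hour followed by 0.1% type I collagenase overnight. Crosslinking this mild permits both cell recovery and SDS extraction, and LC-MS/MS can quantify some 7,000 proteins. Histological fixative, at 4%, may compromise both.

The order matters because an unfixed chondrocyte reacts to being freed. Stress proteins and cholesterol synthesis enzymes accumulate, while regulators such as FOXO1 decline. Real differences between nose and rib may thus be obscured. A brief digest containing a translation inhibitor is an incomplete remedy, since cells keep signaling and destroying proteins they can no longer replace.

Success should be verified for each cartilage type. Divide several specimens, fixing one portion before digestion and one afterward. The former should show more CDKN1C and far less HMOX1. Even then, the profile only approximates life in the tissue, and the enzymes may still clip surface proteins.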